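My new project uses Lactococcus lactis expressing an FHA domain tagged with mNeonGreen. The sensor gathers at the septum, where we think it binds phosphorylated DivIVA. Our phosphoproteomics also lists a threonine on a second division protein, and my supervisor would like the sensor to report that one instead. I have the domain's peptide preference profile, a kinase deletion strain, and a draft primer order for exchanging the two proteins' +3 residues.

I shouldn't stake the project on those primers. Peptide preferences describe only part of recruitment by a whole protein. DivIVA might hold the domain through a second surface, or supply most of the available phosphothreonine through abundance, exposure, or slow dephosphorylation. Either way, it could keep the sensor after a swap while the other protein gains nothing.

First I need to confirm the target. I'll change each candidate threonine to alanine and measure septal fluorescence relative to cytoplasm, checking cell shape in our imaging medium. Losing the main site may leave the sensor diffuse even though other septal proteins remain phosphorylated.

Next I'll image several FHA domains with different peptide preferences. If they all depend on the same site, availability becomes a serious suspect, though still a hypothesis.

I'll make the swap as a diagnostic, covering −2 to +3, and confirm that both chimeras are phosphorylated. There is no reason to expect a single substitution to do better.

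The largest effort goes into contacts outside the motif. I'll run AlphaFold3 with the domain and each full-length phosphoprotein. Both may dock with similar confidence, so I'll compare interfaces and predicted aligned errors for contacts unique to the real target, including ones outside the domain's usual binding loops.

Then I'll change a couple of contact residues on the substrate, on the sensor, and on both, borrowing loop residues from an FHA homolog that isn't recruited. Reduced signal from either side would support the contact. I must verify unchanged phosphorylation and sensor abundance and look for bright clumps, since aggregation can mimic lost binding.

Only then will I try retargeting, by screening other domains or transferring the second surface with the motif in a strain lacking the original phosphosite. New signal must disappear without the kinase or the new threonine. I'll then restore the original site and retest. My supervisor should hear now that both routes are unproven, and that models and images don't measure affinity.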